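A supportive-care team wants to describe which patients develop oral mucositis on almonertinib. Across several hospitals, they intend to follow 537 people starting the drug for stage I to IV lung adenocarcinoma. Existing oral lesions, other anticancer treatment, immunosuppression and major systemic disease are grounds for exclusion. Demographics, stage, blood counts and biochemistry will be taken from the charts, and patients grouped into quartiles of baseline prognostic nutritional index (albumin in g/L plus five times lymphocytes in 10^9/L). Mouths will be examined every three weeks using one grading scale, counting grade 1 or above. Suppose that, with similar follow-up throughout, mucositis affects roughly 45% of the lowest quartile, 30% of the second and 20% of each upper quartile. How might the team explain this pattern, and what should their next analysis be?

Let's sketch the four points: 45, 30, 20 and 20%, with about 134 patients behind each. Risk falls and then flattens. Low albumin reflects inflammation and poor nutritional reserve, and low lymphocytes suggest weaker immune defence. Both could plausibly hinder repair of a mucosa stressed by EGFR inhibition, with little more to gain once reserve is adequate.

Could low scores simply mark older patients with more advanced disease? Suppose advanced stage doubled mucositis risk and was present in 70% of the lowest quartile against 40% of the upper half. We would get a risk ratio of roughly 1.7/1.4, or 1.2, against the 2.25 observed. Confounding would need to be much stronger to explain everything, and the exclusions already remove the most obvious causes. Age and stage are also recorded, so we can adjust for them.

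We would therefore read this as a nonlinear association, with low nutritional and immune reserve marking susceptibility below about the median. Next we should fit a multivariable logistic model with the continuous index as a restricted cubic spline, testing nonlinearity and locating the plateau. We would include age, sex, stage, hospital and relevant biochemistry, leaving out albumin and lymphocytes because they form the index. The association will probably persist with some attenuation, though that would not show that nutritional support prevents mucositis.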